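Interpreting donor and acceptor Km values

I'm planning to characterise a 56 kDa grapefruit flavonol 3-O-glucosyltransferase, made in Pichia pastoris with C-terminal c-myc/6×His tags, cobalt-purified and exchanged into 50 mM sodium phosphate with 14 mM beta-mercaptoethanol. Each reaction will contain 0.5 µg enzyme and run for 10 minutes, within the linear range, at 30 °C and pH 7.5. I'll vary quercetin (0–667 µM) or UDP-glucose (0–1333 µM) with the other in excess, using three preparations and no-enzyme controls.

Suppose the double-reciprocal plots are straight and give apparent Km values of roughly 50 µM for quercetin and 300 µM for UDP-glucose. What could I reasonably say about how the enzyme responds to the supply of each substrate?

Let's imagine these constants proved misleading despite clean blanks and three agreeing preparations. We would look for something all the preparations share, such as the tags. Plant glycosyltransferases bind UDP-glucose in their C-terminal domain, but the binding motif lies within the fold, and a short, flexible tail usually leaves it alone. To erase our difference, the tags would have to shift one Km sixfold relative to the other. A modest shift is possible, but nothing here suggests one that large.

We might also ask whether the fixed substrate was really saturating. At the top concentrations, we would reach about 82% saturation with UDP-glucose and 93% with quercetin. That could nudge the constants, which is why we call them apparent, but is very unlikely to reorder them.

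So we can say that the enzyme follows Michaelis–Menten behaviour under these conditions and reaches half-maximal rate at about sixfold less quercetin than UDP-glucose. With the other substrate plentiful, the rate responds almost proportionally to quercetin well below 50 µM and to UDP-glucose well below 300 µM, reaching 90% of maximum at roughly 450 µM and 2.7 mM respectively. These aren't binding constants, and which supply limits the enzyme in grapefruit depends on the local free concentrations.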